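A test tuned to one subject can underrate another whose best conditions lie elsewhere. For example, indole protects Pseudomonas bacteria against an antibiotic, but some mutants need less of it than normal cells, and others need more, possibly because it stresses cells as well as defending them. At the standard dose, they can seem to have lost a response that has merely moved.

Exercise

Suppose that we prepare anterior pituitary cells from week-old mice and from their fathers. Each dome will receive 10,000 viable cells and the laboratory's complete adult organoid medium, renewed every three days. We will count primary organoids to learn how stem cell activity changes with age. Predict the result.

Solution

One group has been assigned the other's conditions, so a poor fit could pass for poor ability. The fathers' cells stand where the normal bacteria stood, the pups' cells match the mutants, and the supplements match the indole dose.

The analogy cannot say whether pups need more or less. In fact they need fewer supplements, possibly because they produce their own FGF10, IGF-1 and noggin. Adult medium suppresses their organoid formation, so expect misleadingly similar counts.

To reveal the difference, grow both ages in reduced medium as well, splitting at least three independent preparations each. Keep RSPO1, EGF, SB202190 and cholera toxin. Omit FGF2, FGF8, FGF10, SHH, IGF-1, noggin, A83-01 and nicotinamide. Expect far more neonatal organoids, and verify that adult counts stay level, since a drop would exaggerate the ratio.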